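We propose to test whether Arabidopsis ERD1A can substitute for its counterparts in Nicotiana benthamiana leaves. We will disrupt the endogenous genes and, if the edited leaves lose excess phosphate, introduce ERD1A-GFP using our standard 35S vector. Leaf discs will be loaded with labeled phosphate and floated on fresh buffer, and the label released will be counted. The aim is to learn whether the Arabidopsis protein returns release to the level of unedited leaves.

The test of substitution will use native-promoter constructs. Overexpressed ERD1A-GFP raises phosphate release even from wild-type N. benthamiana leaves, so the standard vector could make a successful replacement look like a failure. In the Arabidopsis knockout, strong expression rescues growth but leaves release at two to three times normal, whereas the native promoter corrects it. That correction cannot be assumed in edited N. benthamiana, so we will include a control for it.

1. We will place ERD1A-GFP behind the promoter of the corresponding N. benthamiana gene. The host's own coding sequence behind the same promoter will be the positive control.

2. We will recover several independent lines per construct in the edited background and check that transcript levels are near the endogenous level. Neither brightness nor vigor will count as evidence of normal flux.

3. We will assay these lines with unedited plants and edited plants carrying empty vector, matching leaf age, loading, rinsing and sampling times. Fractional release will be buffer counts divided by buffer plus disc counts. Discs will be averaged within each plant, and each line will be compared with the controls.

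4. We will study the 35S construct separately in unedited leaves, against empty vector, confirming expression and measuring nitrate release too. A rise in phosphate alone will argue against general leakage, without showing where transport occurs or whether activity is increased or disrupted. A rise in both will prompt a check for leakage.

5. We will image untransformed, native-promoter and 35S leaves at identical laser settings with a plasma membrane marker. GFP that follows the marker and is absent from untransformed tissue will indicate surface protein. Weak expression can conceal it, so imaging will not replace the disc assay.

We will conclude that ERD1A substitutes if its native-promoter lines return to unedited release. We will report failure only if they express it and remain high while the host-gene control restores normal release.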